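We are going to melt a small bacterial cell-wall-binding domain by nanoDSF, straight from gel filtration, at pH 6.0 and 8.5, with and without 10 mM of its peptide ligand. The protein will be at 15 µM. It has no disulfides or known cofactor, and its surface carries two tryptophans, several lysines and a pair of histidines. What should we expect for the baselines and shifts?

Both numbers depend on the reference sample being empty, and yours is assumed to be empty because it came off a column. Columns let bound material through with the protein, and material bound to the native state makes that state harder to melt.

With a cell-wall binder it is tempting to think only of leftover carbohydrate, but a contaminant need have nothing to do with function. Histidines bind metals better above about pH 6.5. If yours have found some, the pH 8.5 baseline may be too high, and you would mistake that for the fold's own pH dependence. Peptide binding should raise Tm, but just 0.1 mol% of metal in that ligand supplies 10 µM, close to your protein concentration. The evidence is too thin to predict whether you will see either error, or how many degrees it would add.

Stray zinc may inflate Tm without the domain being a metalloprotein, so run untreated and Chelex-treated samples side by side at both pH values. Treat protein, buffer and peptide individually for an hour with equilibrated resin, about 50 mg/mL. Remove it, recheck pH and concentration, and melt in triplicate. Quote the treated baselines, and calculate each shift between treated samples. A shift that survives supports binding that is independent of metal.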